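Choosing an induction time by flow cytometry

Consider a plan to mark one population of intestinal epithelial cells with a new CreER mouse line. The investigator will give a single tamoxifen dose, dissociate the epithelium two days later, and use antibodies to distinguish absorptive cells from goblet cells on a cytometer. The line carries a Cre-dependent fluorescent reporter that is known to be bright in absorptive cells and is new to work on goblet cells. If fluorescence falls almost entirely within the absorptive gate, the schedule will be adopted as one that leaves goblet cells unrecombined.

A cytometer counts a cell as negative whether it failed to recombine or recombined and stayed dim. Bright absorptive cells do not tell these outcomes apart in goblet cells. Neither do additional mice, since a weakness of the reporter would recur in each.

The olfactory bulb shows how much this can matter. There, TRE-tdTomato-sypGFP is bright in accessory bulb neurons and faint in tagged mitral cells, so a mixed population appears selective. I lean toward silencing of the transgene as the reason, although a difference in ease of detection would also fit. A directly Cre-dependent reporter in the gut need not behave this way, and a positive control will tell you whether it does.

1. Arrange for goblet cells to be abundantly tagged. Use an established epithelium-wide driver with the same reporter, or an induction schedule independently known to capture them.
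2. Process this control as you will the experiment, matching the interval after induction, dissociation, antibodies and detector settings. Set the fluorescence threshold with reporter-negative tissue.
3. Gate goblet cells by their antibody markers alone, and then ask whether the tagged cells stand clearly above background. This is the decisive observation.
4. If they do, accept a negative goblet gate in the experiment as evidence of selectivity.
5. If they do not, or the control is unavailable, repeat the experiment with a second reporter known to display goblet cells. Hold the driver, tamoxifen dose and timing constant.
6. Read both reporters together, as each may favor different cells. Goblet labeling with either means that the driver reaches those cells under this schedule.

Until a reporter has passed this check, the result should be recorded as "fluorescence detected in absorptive cells." The investigator should therefore run the epithelium-wide control before adopting the schedule.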